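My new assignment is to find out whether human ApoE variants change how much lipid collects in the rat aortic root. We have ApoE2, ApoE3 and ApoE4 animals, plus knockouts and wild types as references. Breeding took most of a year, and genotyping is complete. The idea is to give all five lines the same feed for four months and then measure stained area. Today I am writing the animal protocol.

A shared feed has to suit my most vulnerable lines, the knockouts and ApoE2 rats, which both clear lipoproteins poorly. The tempting choice is Paigen diet at about 21% fat, 1.25% cholesterol and 0.5% cholic acid. The other three lines can live on that for months, but it can wipe out knockouts in two weeks, apparently by flooding the lungs. ApoE2 rats can die about as quickly, with fat emboli. I cannot count on weight loss or liver tests to alert me, or on a gradual changeover to protect them.

First, I will decide whether we need enrichment at all. Knockouts on chow have mild root lesions at six months old, though the opened aorta looks essentially clear.

Second, if we need more, I will pick a 15% fat Paigen formula or a Western diet lacking cholate, treating either as unproven.

Third, and most important, a few knockouts and ApoE2 rats will eat it for at least four weeks while everyone else stays on chow. They get breathing and activity checks twice a day from day one, plus lipid panels at the start, around day five and weekly. Persistently steep increases end the feeding. Any rat laboring to breathe is euthanized.

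Fourth, each casualty gets a prompt necropsy covering lungs, right ventricle, aorta and kidneys. I need frozen sections for Oil Red O, since paraffin processing removes fat. Edema or emboli disqualify the feed.

Fifth, the main experiment keeps a chow arm for every genotype. I will cut ten sections through the valve, about 180 µm apart, and average 100 × stained plaque area / root area per rat. Chow-fed knockouts will show whether the feed added disease in that line.

The warning rests on one laboratory's male Sprague Dawley rats, and results elsewhere are mixed. My pilot is how I check it here, although it cannot exclude later losses.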